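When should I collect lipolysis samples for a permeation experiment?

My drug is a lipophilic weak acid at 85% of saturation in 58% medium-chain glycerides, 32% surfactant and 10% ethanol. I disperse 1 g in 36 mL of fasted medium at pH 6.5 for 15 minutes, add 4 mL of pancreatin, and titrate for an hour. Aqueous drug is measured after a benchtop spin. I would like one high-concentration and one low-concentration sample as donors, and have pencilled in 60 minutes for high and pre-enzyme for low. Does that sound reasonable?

Best answer: What stands out is a nearly saturated medium-chain formulation combined with a benchtop spin. That spin leaves fine emulsion droplets in the supernatant, so your intended low sample will probably be your highest. Reversing the labels would not solve it. Once pancreatin goes in, much of the drug can move into a dense oil and some precipitate, then partly return during the hour. The 60-minute sample can miss the low point by a wide margin.

Here is what I would do.

1. Run a pilot with your actual loading and enzyme activity. Sample during dispersion and after 5, 10, 15, 30 and 60 minutes of digestion. Include an earlier draw if you need the exact minimum.
2. Take the high donor as the 15-minute dispersion ends, just before pancreatin.
3. Take the low donor at the pilot's lowest point. Without a pilot, use about 5 minutes after pancreatin. Have lipase inhibitor waiting in the tube, since the mixture is changing fast.
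4. Reserve an unspun portion of each, then centrifuge both at 9,800 g and 37 °C for 15 minutes. Withdraw supernatant without touching the drug-rich oil directly above the pellet.
5. Assay both portions and calculate percent aqueous as 100 × aqueous concentration / total concentration. Account for dilution by the enzyme and titrant.
6. Before using the donors, confirm that the high one is close to the total and the low one is well beneath it. If not, return to the time course.

The pilot is worthwhile because this behaviour is documented for only one acid and its salts. A lipophilic salt at roughly 10% by weight or more could oil out before digestion, while a blend with 60% surfactant might barely dip. Also, your aqueous value includes drug in droplets and micelles, so the high donor will not necessarily give greater flux.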